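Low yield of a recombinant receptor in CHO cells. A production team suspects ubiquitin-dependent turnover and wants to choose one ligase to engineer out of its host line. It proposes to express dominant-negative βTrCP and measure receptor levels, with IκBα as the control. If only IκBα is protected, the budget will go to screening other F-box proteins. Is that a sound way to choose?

That rule could send the whole budget after the wrong genes. The construct can protect a control while missing a βTrCP-dependent target. This happens with HIV-1 Vpu, and although the risk for a CHO product is hard to estimate, checking costs little. Whatever makes the construct miss, the checks are the same.

1. Test MLN4924 at 1 μM for 24 hours and, separately, dominant-negative Cullin1 at 100 ng per 35 mm dish. Include vehicle, empty vector and the IκBα control.

2. If both protect IκBα and neither raises the receptor, look outside SCF ligases first.

3. Otherwise, disrupt βTrCP1 and βTrCP2 together and sequence every allele. Rescue by dominant-negative Cullin1 is a particularly good reason to do this, though it does not identify the F-box protein.

4. Reintroduce each paralog separately. They can differ in which targets they handle, and that determines whether your host needs one edit or two.

If receptor loss largely stops in the knockout, engineer out whichever paralogs bring it back. Hold the screening budget until that result is in.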